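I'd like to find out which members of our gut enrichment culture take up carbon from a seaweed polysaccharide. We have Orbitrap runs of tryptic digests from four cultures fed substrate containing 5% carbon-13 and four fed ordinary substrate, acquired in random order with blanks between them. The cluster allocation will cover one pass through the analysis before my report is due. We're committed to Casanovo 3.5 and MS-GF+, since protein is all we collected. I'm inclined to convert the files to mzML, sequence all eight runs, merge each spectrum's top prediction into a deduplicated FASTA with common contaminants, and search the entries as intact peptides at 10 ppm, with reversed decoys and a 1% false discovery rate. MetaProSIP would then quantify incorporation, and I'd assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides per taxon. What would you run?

Keeping every top prediction looks generous, so it is worth asking whether an extra database entry can cost you a correct answer. Here it can. A peptide read correctly from one spectrum may be misread from another, putting two sequences of equal mass in competition. The wrong one was tailored to your data and can win, while reversed decoys give no warning. Its label may then point to the wrong organism or none, and later filtering cannot bring back the loser.

That argues for filtering first, but it does not give a number. It took experiments, so far limited, to suggest that Casanovo 3.5 needs a cutoff near 0.99, with looser ones tending to lose correct labelled peptides, and that 5% carbon-13 remains sequenceable. The best value may shift with the sample.

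Sequence all eight runs, admit only predictions above 0.99 alongside the contaminants, and run everything else as you describe. Check how many identified peptides lack any reference match, because many would suggest that errors remain.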